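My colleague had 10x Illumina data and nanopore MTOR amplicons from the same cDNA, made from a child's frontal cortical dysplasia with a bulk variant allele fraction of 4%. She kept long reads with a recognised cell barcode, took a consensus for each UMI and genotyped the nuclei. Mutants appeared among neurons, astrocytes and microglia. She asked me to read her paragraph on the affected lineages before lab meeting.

The lineage claim is premature, because barcode matching can greatly overcall mutants even after consensus. She should genotype again, keeping only molecules whose barcode and UMI also appear among the Illumina reads assigned to MTOR. Roughly 4% to 8% of genotyped nuclei should be mutant. Only these strict calls should decide which types carry the variant, while her original calls serve for expression comparisons within those types. If mutant microglia remain, she should check DNA, ideally in single nuclei, before discarding them, since labs disagree on whether microglia are carriers.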